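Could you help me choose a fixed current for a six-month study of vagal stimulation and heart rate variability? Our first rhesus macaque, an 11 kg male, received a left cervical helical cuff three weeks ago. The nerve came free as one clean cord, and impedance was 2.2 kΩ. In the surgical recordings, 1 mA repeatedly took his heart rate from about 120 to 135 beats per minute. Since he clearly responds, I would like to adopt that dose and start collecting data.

Hold off on choosing a dose until you know what the cuff encloses. Left vagal stimulation should lower heart rate slightly. In rhesus macaques the sympathetic trunk can merge with the vagus, so one cord plus tachycardia suggests that you cuffed both, which would confound every variability measurement. Evidence for this sign is thin, so it needs anatomical confirmation.

Discuss re-exploration with your veterinarian. Trace the trunk under magnification and separate it, opening any shared epineurium while sparing the fascicles. Reseat the cuff with the trunk outside every coil.

Under propofol with spontaneous breathing, give 30-second biphasic trains at 30 Hz and 100 µs per phase, resting at least 30 seconds on either side. Step up from 0.2 mA until respiratory rate repeatedly falls more than 20% from baseline, usually near 0.8–1.2 mA. Confirm that the tachycardia has gone.

About two weeks later, guide your dose with awake 10-second trains and nasal capnography. Expect expired carbon dioxide to fall at roughly 0.5–1 mA, and stop at any discomfort. Even then, sympathetic fibers within the vagus may contribute to your results.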